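# An SDS-resistant oligomer can hide modifications from antibodies on a Western blot

A protein that stays oligomeric through SDS-PAGE can carry modifications that its band does not reveal. The SDS-resistant dimer of the fly kinase Fused (Fu) gives no signal for the small protein modifier SUMO or for phosphorylated serine 482 (pS482), yet monomers released from that dimer show both. SDS-resistant oligomers of the related mouse kinase Ulk3 also hide SUMO. The modifications are present, but the assembled state keeps antibodies from recognizing them.

The usual approach is to probe the oligomer band and assume that SDS has exposed every epitope. Here that gives a false negative. The error is convincing because masking is selective: an antibody against Fu's activation-loop phosphosites (pT158/S159) detects the intact dimer, and SUMO and pS482 are both detectable on ordinary Fu monomers. The band has transferred and the antibodies are good, so it looks as though only the monomer carries these modifications. Neither control tells you whether your epitope is accessible inside the oligomer.

Convert the oligomer to monomers by prolonged incubation in 2× SDS loading buffer, then probe the released monomers. Isolate the oligomer first, because released and pre-existing monomers otherwise run together. For overexpressed, affinity-purified Fu, a working procedure is to cut the dimer band from an SDS gel, guided by size markers, electroelute and concentrate the protein, and hold it in **2× SDS loading buffer at −18°C for 4 to 8 days**. For another protein, use these conditions as a starting point. The Fu dimer appears to survive a routine five-minute boil, and it isn't established whether longer heating dissociates it while preserving the modifications.

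To check for masking in a new protein, blot equal aliquots of isolated oligomer side by side, one intact and one dissociated, probing for both the modification and the protein or its tag. The comparison counts only if the protein blot shows oligomer in the first lane and monomer in the second. More modification signal relative to protein in the released monomers indicates that the intact band under-reports it.

How far masking extends to unrelated proteins or other modifications isn't established. Ordinary blotting is fine for detecting modifications on monomers, or when your antibody already gives a specific signal on the intact oligomer. When an SDS-resistant band gives no signal for a modification, treat its modification state as unknown, and dissociate it before calling it unmodified.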